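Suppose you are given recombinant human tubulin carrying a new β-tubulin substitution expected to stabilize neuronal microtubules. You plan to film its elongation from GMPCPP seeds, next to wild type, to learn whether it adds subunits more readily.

**Would a lack of seeded growth at wild-type concentrations prove it inactive?**

No. Active mutants that favor assembly can fail there. Yeast β-T238A nucleates excessively, yet is measurable about threefold lower.

**What should you run first?**

Dilute the pure mutant from the wild-type range to far below it, with a wild-type control. If their usable ranges don't overlap, compare fitted slopes of rate against concentration.

**What if every dilution fails?**

Blending is unproven for this variant, but try it 1:1 with wild type, against wild type at equal totals. If it grows while its wild-type half alone cannot, report the rates as the blend's.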